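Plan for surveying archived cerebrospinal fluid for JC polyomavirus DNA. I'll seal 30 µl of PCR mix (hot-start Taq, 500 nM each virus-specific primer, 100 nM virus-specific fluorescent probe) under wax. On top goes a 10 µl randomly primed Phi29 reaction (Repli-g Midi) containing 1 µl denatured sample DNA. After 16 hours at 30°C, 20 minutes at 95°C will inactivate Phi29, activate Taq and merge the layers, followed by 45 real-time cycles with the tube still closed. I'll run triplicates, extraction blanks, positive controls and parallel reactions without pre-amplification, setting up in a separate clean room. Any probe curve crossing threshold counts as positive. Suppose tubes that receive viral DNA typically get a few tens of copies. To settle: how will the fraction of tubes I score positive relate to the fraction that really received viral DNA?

I'll start with the tubes that receive no virus. Over 16 hours, Phi29 will probably make micrograms of DNA anyway, from human DNA or the random primers themselves. Could that score positive? With an intercalating dye it would, but here a signal needs an amplifiable sequence carrying both primer sites with the probe site between them. Random synthesis is very unlikely to build that. Even a few percent of false positives would require it to happen regularly, so I don't expect this background to matter. Real viral contamination is more credible, but clean setup and closed tubes limit it, and the blanks would reveal it.

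Next I wonder about missed positives. The whole Phi29 reaction enters the PCR, diluted only fourfold, and its DNA and buffer could reduce efficiency. However, a few tens of copies leave little chance of every template being missed, and the small circular JC genome suits Phi29 well. Even a modest thousandfold gain would give tens of thousands of targets, crossing threshold in roughly the mid-twenties. Inhibition would have to cost around 20 cycles to erase the call. A smaller delay is much more likely, and the positive controls would expose outright failure.

I therefore expect the fraction scored positive to closely match the fraction that really received viral DNA, with virus-free tubes staying negative despite their Phi29 product. An occasional tube with very few or badly damaged copies may be missed, but I see no reason for substantial bias in either direction.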